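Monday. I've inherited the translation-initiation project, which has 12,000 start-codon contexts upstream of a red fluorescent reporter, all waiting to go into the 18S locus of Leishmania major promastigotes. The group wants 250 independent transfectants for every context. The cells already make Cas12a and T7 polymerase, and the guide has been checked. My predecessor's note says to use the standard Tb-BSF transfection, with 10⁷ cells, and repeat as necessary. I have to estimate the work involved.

I need three million founders. At a few thousand per routine cuvette, repeating as necessary means many hundreds of pulses. Cutting is only one of two available gains. The other is the Lonza Basic Parasite Nucleofector kit, worth around 20-fold in L. mexicana, and I can also load tenfold more cells.

At 1% of 10⁸ cells, three cuvettes would suffice. However, that figure is for L. mexicana, and L. major tends to transfect less well in Tb-BSF, so I'll measure before committing.

My pilot will be 10⁸ washed cells in 100 µL of kit solution, plus 10 µg each of linearized donor and 18S crRNA template in 20 µL, heat-sterilized. I'll pulse once in Lonza's cuvette on the Nucleofector 2b (X-001), recover in 40 mL, and add donor selection to the Cas12a drug at six hours. Dilution plates seeded before growth will give efficiency as −ln(empty fraction) ÷ input cells per well.

Then I'll run 3×10⁶ ÷ (10⁸ × efficiency) cuvettes, recount founders, sequence against the plasmid pool, and always passage over three million transfectants.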